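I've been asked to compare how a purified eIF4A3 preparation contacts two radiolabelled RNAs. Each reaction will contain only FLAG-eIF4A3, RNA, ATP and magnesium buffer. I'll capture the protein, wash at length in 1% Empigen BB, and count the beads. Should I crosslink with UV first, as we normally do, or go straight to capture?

UV damage would hamper reverse transcription, but I'm only counting radioactivity.

Am I protecting something that needs no protection? Sheltered signals can outlast drastic handling, as with formalin-fixed coral algae that reportedly still exclude viability dye, for no known reason. And eIF4A3 in a deposited exon junction complex does withstand Empigen uncrosslinked, so that even its partner Y14 recovers RNA.

That durability, though, comes from MAGOH–Y14 locking the ATP-bound protein shut. My tubes contain neither subunit. Alone, eIF4A3 hydrolyses ATP and releases RNA, so there is no locked clamp to carry label through long washes.

The normal method is right. I'll irradiate both reactions identically, capture, wash in Empigen, and compare crosslinked counts against the usual unirradiated controls.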